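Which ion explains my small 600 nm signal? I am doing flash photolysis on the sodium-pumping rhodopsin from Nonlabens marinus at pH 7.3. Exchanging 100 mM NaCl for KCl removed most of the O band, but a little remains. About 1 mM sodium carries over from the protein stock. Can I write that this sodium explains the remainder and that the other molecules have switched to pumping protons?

Neither claim follows yet. The related pump KR2 weakly transports potassium, which can give a small O signal where 1 mM sodium gives almost none. Prepare a potassium-free sample with non-transported N-methyl-D-glucamine, matching residual sodium, pH and ionic strength. Subtract its O amplitude from the KCl value. Any excess points to potassium. Results differ among labs, so check your homologue by titrating potassium at fixed sodium.

O amplitude can also change while transport does not. To claim proton pumping, measure currents while varying intracellular pH at low sodium.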